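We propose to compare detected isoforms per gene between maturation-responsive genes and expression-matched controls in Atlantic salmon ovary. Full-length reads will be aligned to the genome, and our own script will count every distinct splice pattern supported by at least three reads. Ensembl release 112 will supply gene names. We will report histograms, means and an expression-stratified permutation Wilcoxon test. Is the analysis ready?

Since these are tallies produced by software, I checked whether anything restricts how large they can become. A limit on entries per gene would make the highest tally ambiguous and tend to draw the group means together. The mention of release 112 caught my attention because its salmon transcript counts end at ten, probably through a technical cap, and genes at that value need separate handling.

For that to affect this proposal, however, the counts would have to come from Ensembl's transcript models. Here Ensembl provides only the names. Your script accepts every splice pattern with enough support, so a gene with seventeen such patterns is scored as seventeen.

The analysis can proceed. Plot the full range, include the highest-scoring genes in both means, and run the test once as proposed.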